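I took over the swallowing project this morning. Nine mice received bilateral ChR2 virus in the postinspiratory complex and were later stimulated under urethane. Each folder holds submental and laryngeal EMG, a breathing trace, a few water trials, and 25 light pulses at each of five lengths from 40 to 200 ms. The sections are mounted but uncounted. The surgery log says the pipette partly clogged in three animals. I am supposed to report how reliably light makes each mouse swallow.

Those clogs could have left few transfected cells, unevenly divided between sides. My first instinct is that such mice would lose the submental burst, making failures easy to spot. But partial recruitment can fire both muscle groups without coordinating them, perhaps because the swallow generator is only partly engaged. The larynx peaks first, and activity lasts only while the light is on. If I accept every paired burst, I will inflate swallow probability. If I file these under laryngeal activation, I will bury the abnormality. They need their own column.

1. I will establish each mouse's normal timing from water trials. If water did nothing, anesthesia may have been too deep.
2. I will calculate lag as laryngeal peak time minus submental peak time, which should be positive for water swallows.
3. I will check whether bursts outlive the shortest pulses, then regress burst length on pulse length, separately for each mouse and pattern.
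4. Positive lag, persistence after short pulses, and a flat slope will mean swallow. Two clear bursts confined to the light, with negative lag and a rising slope, will mean atypical mixed response. Mainly laryngeal activity that follows the pulse will mean laryngeal activation, and silence will mean no response. Laryngeal activation can include some submental signal, so I will flag borderline traces.
5. I will confirm that my rules accept water swallows. Size need not match, since real light-evoked swallows can be about a third shorter with half the submental amplitude.
6. I will divide swallows by pulses within each respiratory phase, remembering that misses late in expiration say little.
7. I will count neurons per side on coded slides, compare response type with total and imbalance, and list atypical mice separately.

Evidence for this pattern is thin and does not separate low count from asymmetry, so I will avoid cutoffs. Lighting one side versus both in well-transfected mice would help test the cause.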